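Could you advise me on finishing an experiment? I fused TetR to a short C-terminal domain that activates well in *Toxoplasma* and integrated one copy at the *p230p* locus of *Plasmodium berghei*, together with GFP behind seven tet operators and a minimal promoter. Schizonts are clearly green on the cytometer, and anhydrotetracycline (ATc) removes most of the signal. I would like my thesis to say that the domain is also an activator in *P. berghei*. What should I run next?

Make the identical construct without the domain, and integrate one copy at *p230p*. TetR alone can give ATc-repressible expression in *P. berghei*, so neither your drug response nor the *Toxoplasma* result shows that the domain contributes here. Confirm similar protein levels, then run untreated schizonts from both lines beside wild type. Using mean GFP, compute (fusion − wild type) / (TetR-only − wild type), switching to fusion minus TetR-only if the denominator is almost zero. Claim activation if the fusion is significantly higher than TetR-only over independent experiments. If they are comparable, write that you detected no contribution from the domain.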